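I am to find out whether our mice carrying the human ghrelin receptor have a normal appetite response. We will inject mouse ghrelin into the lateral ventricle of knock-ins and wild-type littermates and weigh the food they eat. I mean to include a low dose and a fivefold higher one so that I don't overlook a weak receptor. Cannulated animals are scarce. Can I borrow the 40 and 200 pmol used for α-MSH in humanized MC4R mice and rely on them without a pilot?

No, because those amounts belong to a different peptide and receptor. The precaution is worth borrowing, since a high dose can make a less sensitive humanized line look normal. But if both of my doses happen to be high for ghrelin, I could overlook a deficit twice. If 40 pmol does nothing in littermates, its failure in knock-ins will tell me nothing.

My first job is therefore a short dose series in wild-type littermates, to find a small amount of mouse ghrelin that reliably raises intake without producing the full response. Both genotypes will then get vehicle, that amount and five times that amount. I will divide each mouse's intake by what it ate over the same hours the previous day and test the genotype-by-dose interaction.

A shortfall in knock-ins confined to the lower dose will mean reduced sensitivity. Matching submaximal responses will let me call their ghrelin sensitivity normal. I will book the first cannulated littermates for dose finding and fix the main design after that.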